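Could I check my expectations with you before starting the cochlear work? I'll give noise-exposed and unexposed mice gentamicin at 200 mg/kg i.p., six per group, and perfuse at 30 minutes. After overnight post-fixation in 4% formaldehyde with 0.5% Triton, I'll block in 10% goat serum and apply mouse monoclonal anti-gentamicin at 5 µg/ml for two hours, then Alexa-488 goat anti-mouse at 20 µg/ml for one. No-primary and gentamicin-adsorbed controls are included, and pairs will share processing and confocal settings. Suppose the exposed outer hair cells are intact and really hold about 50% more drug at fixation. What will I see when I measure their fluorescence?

I'd expect the exposed outer hair cells to be brighter. Formaldehyde fixes gentamicin in place through its amino groups, Triton lets the antibodies in, and more retained drug gives them more to bind.

What could flatten that? With a dose as large as 200 mg/kg, I'd wonder about the stain saturating. But occupying all the available epitopes wouldn't be a problem, because 50% more epitopes would still bind more antibody. To lose the difference, you'd have to run out of antibody, or pack the drug so densely that antibodies couldn't fit alongside each other. Your primary is roughly 30 nM and your secondary roughly 130 nM, ordinary working concentrations in a bath far larger than the tissue. At thirty minutes the blood-labyrinth barrier has admitted only a small part of the dose, and the organ of Corti is thin and well permeabilised. Nothing there suggests a hard ceiling. Shared processing keeps staining efficiency comparable, and your controls will show the background, including any mouse IgG picked up by the secondary.

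Indirect staining isn't a calibrated assay, so the increase may come out somewhat below 50%, and individual animals will scatter. That affects the size of the difference without changing its direction. Measured below detector saturation, in matched cochlear regions and with background subtracted, the exposed group should show higher mean fluorescence, which you can report as a relative increase in gentamicin labelling.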